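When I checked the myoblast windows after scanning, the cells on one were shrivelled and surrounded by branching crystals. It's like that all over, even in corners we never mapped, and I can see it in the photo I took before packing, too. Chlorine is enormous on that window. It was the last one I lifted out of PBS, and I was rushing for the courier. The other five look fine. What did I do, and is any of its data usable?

You almost certainly let PBS dry on that window, through a missed rinse or too little blotting. The branching crystals are mostly sodium chloride, hence the chlorine, and the increasingly concentrated brine shrivelled the cells. The photo and the unmapped corners rule out shipping and beam damage.

I'd exclude it from the quantitative analysis and use the other five. Chlorine, potassium and phosphorus are all contaminated by the buffer, and sulfur is unreliable beside such a large chlorine peak. Subcellular distributions are suspect too, especially if the cells were unfixed.

If it was your only window for a condition, whole-cell iron or zinc totals might serve as supporting data. Check the dead time, refit with pile-up included, and subtract a nearby salty, cell-free background. Use amounts per cell, since shrinkage inflates amounts per area, and remember that metals may have leaked. Washing it now won't restore the cells.

Next time, take one window at a time through two or three dips in fresh, roughly 150 mM ammonium acetate, for a few seconds each. It is close to isotonic and is volatile, so it leaves very little residue. For fixed cells, a brief rinse in ultrapure water also works. Wick from the frame edge with filter paper, then plunge or dry immediately, as you did for the others. Blot the back of the frame and between the tweezer tips too, because trapped PBS can run back over a clean window.

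Refresh the rinses every couple of windows, as the last one otherwise gets the saltiest bath. You can check for that now by comparing cell-free chlorine on the other five in preparation order. A steady rise suggests carryover, while uniformly low values point to a one-off slip. If you can, prepare a spare or two and inspect everything dry the day before the courier comes.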